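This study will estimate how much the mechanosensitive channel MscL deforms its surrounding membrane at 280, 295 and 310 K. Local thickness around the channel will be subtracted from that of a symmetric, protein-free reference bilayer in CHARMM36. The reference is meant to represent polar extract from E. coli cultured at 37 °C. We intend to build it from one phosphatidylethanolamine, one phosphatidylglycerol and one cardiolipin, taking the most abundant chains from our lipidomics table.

The reference composition will be settled before any channel is inserted. Keeping only the dominant native chains can make a bilayer too ordered and roughly 0.05 nm too thick, especially when cold, which would shift its mismatch with the protein. Because laboratories disagree about this effect, we will measure it ourselves.

1. We will choose lipids giving about 37% saturated, 38% unsaturated and 25% cyclopropanated chains, counting four chains per cardiolipin. One species may have no saturated chain.
2. At 280 K, our lowest temperature, we will simulate independent replicates of this model and of the complete fourteen-lipid mixture, both without protein.
3. We will compare area per lipid, thickness and tail order against the scatter between replicates. Agreement means that the native chains stay.
4. If the reduced model is too ordered, we will substitute non-native 18:1 Δ9 for 18:1 Δ11 and repeat the comparison.

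The first reduced composition to match will be used for both reference and channel runs. If neither matches, both sets of runs will use the complete mixture.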